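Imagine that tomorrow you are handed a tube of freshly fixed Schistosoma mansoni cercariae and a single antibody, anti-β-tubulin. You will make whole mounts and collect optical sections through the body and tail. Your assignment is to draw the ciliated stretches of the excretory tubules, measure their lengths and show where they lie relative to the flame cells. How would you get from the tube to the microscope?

Start by asking which structures must be visible, because that decides whether you use Proteinase K. In cercariae, the treatment is a poor choice for showing nerves with synapsin or tubulin antibodies. Synapsin staining suffers, and neural tubulin labeling often disappears even though the excretory system still shines. Cleavage of the epitopes is the leading explanation, though the detergent or the extra fixation could also account for it.

Now read the assignment again. Everything you must draw belongs to the protonephridia. Brief digestion gives strong, specific β-tubulin labeling of precisely those flame cells and ciliated tubules, and none of your measurements involves a nerve. The customary preparation is the right one, so let us walk through it.

First, the animals should have had the ordinary fixation, 20–25 minutes in 4% formaldehyde. Rinse that away. Second, digest for 5 minutes with Proteinase K at 2 µg/mL, made up in PBS containing 0.5% SDS and 0.3% Triton X-100. Have the next solution ready so that you can keep to the time. Third, remove the enzyme and post-fix for 10 minutes in 4% formaldehyde. Fourth, rinse, block and incubate with anti-β-tubulin. Fifth, wash, apply your fluorescent secondary, wash again and mount. Finally, collect sections through the full depth of each animal, so that you can follow a tubule as it changes plane.

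You should see flame cells and ciliated tubules standing out clearly. You may see little of the nervous system, and that is no reason to repeat the stain. It also tells you nothing about which nerves the animal has. If a later assignment asks for those nerves with either antibody, you will prepare a separate batch without the treatment. For tomorrow's drawing, digest for the five minutes.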